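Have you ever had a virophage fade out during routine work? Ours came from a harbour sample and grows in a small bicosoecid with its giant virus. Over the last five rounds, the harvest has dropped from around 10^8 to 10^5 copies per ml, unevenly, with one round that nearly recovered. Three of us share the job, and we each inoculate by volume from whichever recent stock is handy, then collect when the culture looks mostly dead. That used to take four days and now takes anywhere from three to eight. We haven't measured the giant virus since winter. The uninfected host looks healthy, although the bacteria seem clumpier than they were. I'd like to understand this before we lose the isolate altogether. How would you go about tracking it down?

I haven't run cultures myself, but the likeliest cause is a drifting ratio of virophage to giant virus. Virophage can suppress the helper it needs, so passing both by volume gives swings and occasional recoveries like yours. Next I'd suspect variable host condition and harvest timing, then bacterial overgrowth killing cultures in a way that resembles lysis.

First, stop passaging and protect every remaining stock at 4 °C, especially the oldest good one and the round that rebounded. Measure both viruses in them by qPCR in one run, with an extraction spike-in. Falling helper before falling virophage supports suppression, whereas abundant helper suggests too little infectious virophage. Check the helper by endpoint dilution too, since copies can outlast infectivity.

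Then restart from the best stock in exponentially growing host. Try helper at 0.01, 0.1 and 1 infectious unit per cell against three tenfold virophage dilutions, with uninfected and helper-only controls. Count cells and sample daily. If helper alone grows poorly, or uninfected cells decline, return to an earlier host culture and reduce the bacterial feed.

For the long term, keep the viruses separately. Recover virophage-free helper from an early stock or by limiting dilution, and separate virophage by 0.1 µm filtration, checking recovery. All three of you should then use one titred lot, renewed regularly, with fixed doses and the same harvest day.

If yours is mavirus-like, free particles may not survive freezing. For a backup, try letting it integrate, without helper, into a host lacking inducible virophages, then clone and cryopreserve carrier cells. Check that helper infection of a thawed clone brings it back before relying on this.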